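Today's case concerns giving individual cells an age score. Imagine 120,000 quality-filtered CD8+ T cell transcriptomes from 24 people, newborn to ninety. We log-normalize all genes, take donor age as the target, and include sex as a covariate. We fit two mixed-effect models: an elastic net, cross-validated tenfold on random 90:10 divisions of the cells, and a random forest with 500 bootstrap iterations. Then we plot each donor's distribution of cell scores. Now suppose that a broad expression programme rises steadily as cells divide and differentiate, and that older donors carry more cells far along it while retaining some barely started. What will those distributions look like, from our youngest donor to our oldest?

There are about 5,000 cells per donor, but only 24 independent ages. Each model learns roughly the average donor age associated with a given expression profile. A broad programme supplies a strong signal, because summing hundreds of genes overcomes much of the dropout in any single cell.

The first concern is compression. Barely started cells occur at every age, so their state cannot identify them as newborn. As a rough illustration, if they make up 90% of cells at birth and 20% at ninety, with donors evenly spaced, their average donor age is about 35. Advanced cells, drawn mainly from older people, might average 60 to 70. This considerably narrows the scale, but preserves its direction.

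The second concern is donor recognition. Random 90:10 splits leave about 4,500 cells from each test cell's donor in training, so genotype, expanded clones and sample background can pull scores towards that donor's age. Including fitted donor effects in the scores would pull them further. This can substantially flatter accuracy and lift an old donor's least advanced cells. Erasing the spread, however, would require nearly perfect recognition from sparse individual profiles. With a strong shared programme and expression-based scores, partial tightening is likelier.

The distributions should therefore move upward with age while overlapping. The newborn should have a relatively narrow peak at the low end, although above zero. Adults should show broader, possibly two-humped distributions, with increasing weight at high scores. The oldest donor should have the most weight there, centred below ninety, while retaining a tail of younger-scoring cells that need not reach the newborn's peak. These scores largely rank progress along the programme and are not literal cell ages. Plotting the expression-based component, with whole donors held out, will show how much of the separation carries over to new people.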